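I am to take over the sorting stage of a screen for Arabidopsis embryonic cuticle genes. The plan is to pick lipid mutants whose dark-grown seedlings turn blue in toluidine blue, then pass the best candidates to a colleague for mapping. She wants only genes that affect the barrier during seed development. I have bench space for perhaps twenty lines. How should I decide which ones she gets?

A blue seedling earns a line a place on my shortlist, but it doesn't tell me when the leak appears. Several signalling mutants leak both before and after germination. Yet a similar seedling phenotype occurs in at least one cutin-biosynthesis mutant whose embryos stain about like wild type. With lipid mutants I can't assume either pattern, so I have to open siliques and stain the embryos themselves.

Staging is where I could most easily fool myself. Wild-type uptake shows its first clear drop at mid torpedo and keeps dropping, so a mutant that merely develops slowly might look leaky. I'll mark flowers at anthesis and settle on a harvest age when my wild-type embryos are fully expanded, immature and unstained by the dye.

For each batch, I'll dissect same-age siliques from the candidates, wild type and ale1-4, my leaky reference. I'll confirm under the microscope that the stages agree, and discard anything my needles have damaged. The embryos go into baskets for one minute in 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20, then through five generous rinses of tap water.

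Blue wild type or pale ale1-4 means I fix the staging, handling or stain before going on. After that I'll score about 30 embryos per line. I shouldn't demand that all of them stain, since only about half do so abnormally in one known signalling mutant.

I'll also confirm each seedling phenotype, using plated, stratified seed given six hours of light and four days of darkness, a one-minute flood with the same stain and a gentle rinse.

Lines that leak at both stages can be scored as seedlings during mapping. For the others, I'll stain fresh embryos for longer beside wild type to catch weak defects. Any that still match get filed as "leak detectable only later", rather than "normal embryonic cuticle". My colleague gets the lines whose embryos take up extra dye.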